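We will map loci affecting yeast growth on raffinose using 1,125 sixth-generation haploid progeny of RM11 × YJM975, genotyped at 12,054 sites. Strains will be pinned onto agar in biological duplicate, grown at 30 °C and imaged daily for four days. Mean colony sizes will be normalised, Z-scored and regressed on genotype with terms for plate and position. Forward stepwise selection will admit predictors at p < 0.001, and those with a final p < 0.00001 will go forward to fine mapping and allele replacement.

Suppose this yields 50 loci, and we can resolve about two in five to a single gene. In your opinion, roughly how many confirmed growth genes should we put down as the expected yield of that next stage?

I would put down about 20 genes, from 50 loci multiplied by two in five, and describe that as a rough planning estimate.

The main question is whether a large share of the 50 could be chance associations, since that would reduce the yield at allele replacement. The entry threshold of p < 0.001 is permissive, and would pass about 12 of 12,054 sites by chance. However, only loci reaching p < 0.00001 go forward, and the same calculation at that threshold gives about 0.12. Linkage means there are fewer independent tests than sites. Stepwise selection makes the final p-values somewhat optimistic, but even a tenfold understatement would mean about one false locus in the 50, and less than one gene off the estimate. That does not justify a substantial discount.

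The design also supports the number. With 1,125 haploid progeny and two parental alleles at each site, a typical comparison has several hundred strains on each side. Six generations provide the recombination needed to narrow intervals, while the duplicates and the plate and position terms address the main sources of noise in colony size. Loci that resolve to one gene will tend to be those with stronger signals, which are also the most likely to confirm.

The effects of the weakest loci will be somewhat overestimated by having been selected, so the replacement strains should be measured with many more than two replicates, using independent transformants alongside their unedited parent. An occasional locus may still prove to depend on genetic background or on a neighbouring gene, so a final count in the high teens would be consistent with the plan.

Suitable wording would be: “We expect to resolve approximately 20 loci to single genes affecting growth on raffinose, and to confirm most of these by allele replacement.”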